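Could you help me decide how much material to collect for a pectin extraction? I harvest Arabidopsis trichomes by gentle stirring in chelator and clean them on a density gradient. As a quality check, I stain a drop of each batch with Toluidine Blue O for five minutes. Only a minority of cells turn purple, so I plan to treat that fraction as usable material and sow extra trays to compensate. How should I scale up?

Repeat the quality check before sowing anything. Five minutes suits vortexed trichomes, but stirred ones usually remain pale that early, even after a gradient, probably because dye enters undamaged walls slowly. Your usable fraction is therefore likely to be underestimated.

Mix 20 µL of trichomes in phosphate-buffered saline with 20 µL of 0.02% (w/v) Toluidine Blue O, and wait at least an hour in the dark. If the walls turn pinkish purple, drop the correction for pale cells. Staining does not measure yield, so set your tray number from a small pilot extraction.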